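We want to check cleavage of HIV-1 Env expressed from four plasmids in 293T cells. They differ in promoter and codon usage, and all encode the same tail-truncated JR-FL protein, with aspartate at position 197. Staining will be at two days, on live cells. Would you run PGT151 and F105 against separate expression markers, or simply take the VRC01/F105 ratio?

Reading everything from one binding site is risky when something can lie across it, because the protein then seems to be missing. With Env, the known culprit is a glycan at 197. It can leave a well-expressed, cleaved protein almost unstained by VRC01, despite neutralization, and so produce a falsely poor ratio. Such Envs need PGT151 and F105 judged individually against 2G12 or PGT121.

That glycan has to be attached to an asparagine, and your protein has aspartate there. JR-FL displays its CD4 binding site well to VRC01, and neither promoters nor synonymous codons alter its amino acids.

Take the simple ratio. Stain matched aliquots with VRC01 and F105, subtract the mock signal from each, and compare the four plasmids with your normal uncleaved control.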